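Can a protein be broken before your experiment begins? In the parasite Toxoplasma, attaching a fluorescent protein and a destruction signal to a kinase can reduce gliding, probably through sheer size. Trigger destruction, and gliding falls no further, so you dismiss the kinase. Any handle that we add might remove the activity we're looking for.

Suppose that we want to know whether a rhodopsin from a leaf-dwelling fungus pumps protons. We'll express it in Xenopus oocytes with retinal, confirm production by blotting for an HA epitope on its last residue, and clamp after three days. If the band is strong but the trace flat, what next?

Again we'd be testing only the protein with its handle, and being present doesn't mean being functional. We might dismiss this rhodopsin just like that kinase.

For the kinase, a smaller tag helps. Don't borrow that remedy, because even a short C-terminal epitope can abolish a rhodopsin's photocurrent. We know this from essentially one algal pump, so for our fungus we must check. Record the untagged protein. Then, since poor surface delivery also suppresses current, try an N-terminal leader, residues 1–105 of the rat gastric H+/K+-ATPase β-subunit, with the Kir2.1 Golgi trafficking signal between rhodopsin and tag. Compare all three in the same oocyte batches before scoring a negative.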